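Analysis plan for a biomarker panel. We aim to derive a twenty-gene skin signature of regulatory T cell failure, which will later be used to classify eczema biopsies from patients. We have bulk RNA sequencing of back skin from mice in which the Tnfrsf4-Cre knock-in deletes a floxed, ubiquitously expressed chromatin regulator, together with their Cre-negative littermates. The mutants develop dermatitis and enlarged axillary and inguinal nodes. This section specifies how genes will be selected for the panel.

These expression profiles arise from tissue rich in keratinocytes, in which Tnfrsf4-Cre recombines extensively even in healthy mice. The mutants must therefore be treated as lacking the regulator in both epidermis and T cells. Selecting their most altered transcripts could yield a signature of epidermal damage. Filtering for immune genes would not help, since damaged skin also activates normal T cells.

Gene selection will therefore wait for these steps.

1. We will quantify deletion in sorted keratinocytes and T cells.
2. Irradiated, congenically marked, Cre-negative mice will receive marrow from Cre-positive flox/flox donors or Cre-positive donors with wild-type alleles. Rag-deficient hosts will be used if surviving regulatory cells could mask disease.
3. Mutant and control hosts will receive wild-type marrow.
4. After eight to twelve weeks, we will confirm chimerism and sequence skin from every group.

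The twenty genes will be chosen from transcripts that track donor genotype, excluding those also driven by host genotype. Transfers of purified cells, in large numbers, must then tie the signature to regulatory T cells. If disease tracks only the host, we will not build the panel from this model.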